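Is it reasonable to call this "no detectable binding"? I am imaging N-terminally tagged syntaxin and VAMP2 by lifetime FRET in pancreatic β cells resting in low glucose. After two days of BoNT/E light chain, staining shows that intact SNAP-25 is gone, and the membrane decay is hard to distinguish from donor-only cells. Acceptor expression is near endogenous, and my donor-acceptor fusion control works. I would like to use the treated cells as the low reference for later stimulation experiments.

Yes, your reading is reasonable, and you can use them that way.

The case where such a reference misleads is the presynaptic bouton. There, cleaving one SNARE clears post-fusion complexes but leaves the other two associated, with roughly 15% of donor bound. The active zone probably promotes that association, although the mechanism is inferred. Calling those boutons zero throws away real signal.

You have resting β cells, which show very little binding to VAMP2 even without cleavage, under about 2%. There is no comparable preassembled pool to survive treatment, so a decay resembling donor-only is what you should expect.

Fit two exponentials, account for incomplete decay between pulses, and take the normalised fast amplitude as the bound fraction. Keep acceptor levels matched, then subtract the resting treated value from your stimulated measurements. Include untreated resting cells as well, so that you can state the change caused by stimulation itself. Report the present result as below your detection limit, using the scatter among donor-only cells to set that limit.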